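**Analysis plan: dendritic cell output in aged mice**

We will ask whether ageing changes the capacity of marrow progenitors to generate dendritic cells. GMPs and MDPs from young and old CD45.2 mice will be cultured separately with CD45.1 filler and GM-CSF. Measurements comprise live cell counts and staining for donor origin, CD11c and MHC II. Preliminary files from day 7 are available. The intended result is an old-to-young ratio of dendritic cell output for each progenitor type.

In GM-CSF, mouse MDPs reach peak dendritic cell output by about day 7, while GMPs reach theirs only after the second week. A ratio calculated on day 7, or even day 9, would therefore compare GMP cultures before most of their output exists.

**Sampling.** Cultures will run for 21 days, with half the GM-CSF medium replaced every three to four days. Separate wells from each mouse will be collected on days 7, 14, 17 and 21.

**Endpoint.** Yield will equal live cells × donor fraction × CD11c+ MHC II-high fraction among donor cells, divided by progenitors seeded. We will take each mouse's highest yield per progenitor type and calculate the ratio of group means. Percentages alone will not define the peak.

**Identity.** We expect late GMP-derived dendritic cells to be predominantly CD32b-positive. Origin will be assigned by CD45.2 and the population seeded, because MDP progeny also express CD32b by day 21.

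**Uncertainty.** The expected GMP window, days 16–21, derives from one laboratory and may shift with mouse age. We will report complete curves and flag any still rising on day 21.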